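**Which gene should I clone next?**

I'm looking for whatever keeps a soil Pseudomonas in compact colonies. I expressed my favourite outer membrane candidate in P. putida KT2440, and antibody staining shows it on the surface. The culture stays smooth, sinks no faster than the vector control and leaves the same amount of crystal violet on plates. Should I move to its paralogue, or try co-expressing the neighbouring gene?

**Best answer**

Hold off on cloning, because your first candidate is still in the running. Colony cells are already crowded, whereas cells in a standing tube must collide and build sinkable clumps. Crystal violet depends on sticking to the plate. Both can miss a protein that holds packed neighbours together.

Try timing how a pellet comes apart. Dilute late exponential cultures of both strains to OD600 0.5 in medium, and spin 5 mL in matching 15 mL tubes (3,200 × g, 5 minutes, 4 °C). **Don't decant or vortex**, as you need that pellet intact. Put the tubes on a room-temperature roller at 33 rpm and read OD600 from the top at 0, 30, 45, 60, 90 and 120 minutes. Finally, resuspend everything to check that total ODs match.

Do this on three separate days and compare trapezoidal areas under the curves by ANOVA. A smaller area would justify staying with this gene, though it wouldn't prove direct binding. These settings have had little testing across species, so adjust them until your control disperses gradually.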